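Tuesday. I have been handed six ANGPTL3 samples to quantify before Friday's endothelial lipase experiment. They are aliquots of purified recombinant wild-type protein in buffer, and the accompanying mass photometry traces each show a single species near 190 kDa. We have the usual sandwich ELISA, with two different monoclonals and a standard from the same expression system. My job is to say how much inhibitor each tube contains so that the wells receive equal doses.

I would hesitate over this kit if these were human sera. There, most ANGPTL3 appears to be inactive monomer, which a two-epitope sandwich counts along with active trimer, and I would need the same monoclonal for capture and detection. But these tubes hold purified protein at the trimer's mass, so there is no appreciable monomer pool to inflate the reading. Total and trimer are effectively the same here. I will run the ordinary ELISA, divide ng/mL by 190 to get nM trimer, and match the doses on that basis.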